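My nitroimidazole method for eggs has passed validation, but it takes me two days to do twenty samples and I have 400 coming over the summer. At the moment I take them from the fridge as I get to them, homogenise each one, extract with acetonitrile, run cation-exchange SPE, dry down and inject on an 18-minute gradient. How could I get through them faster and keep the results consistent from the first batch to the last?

First, stop queuing the eggs in the fridge. A month there can remove over half the metronidazole and more of its hydroxy metabolite, so later samples could read low or negative while fresh spikes still pass. Homogenise on arrival, weigh a test portion and a reserve into extraction tubes, and freeze in the dark at −20 °C or colder. Both should keep for a month that way, but longer storage and other nitroimidazoles need checking. Assay an incurred positive pool at the start, store aliquots alongside and run one per batch to reveal drift.

For speed, I would try dropping SPE. Start with 2 g of egg, deuterated internal standards and 10 mL of acetonitrile, salt out, centrifuge, then evaporate an aliquot at no more than 40 °C and reconstitute. Avoid prolonged drying, which can lose the more volatile analytes. Add a hexane wash if the extracts are fatty. If sensitivity or suppression becomes unacceptable, keep SPE and use a 24-port manifold or positive-pressure unit. Keep it too for eggs already chilled for weeks, as little residue may remain, and report their storage history.

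Prepare about 40 samples together with a multi-tube vortexer and inject overnight, making ten batches in all. Forty injections take 12 hours, plus calibrants and controls, so your gradient can stay. A short UHPLC column and a 6 to 8 minute run are worthwhile only if instrument time is tight.

Before switching, compare both procedures on about 20 samples, including incurred and low-level spiked eggs, and revalidate recovery, precision, matrix effects and decision limits. If there isn't time, simply batch the validated method.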